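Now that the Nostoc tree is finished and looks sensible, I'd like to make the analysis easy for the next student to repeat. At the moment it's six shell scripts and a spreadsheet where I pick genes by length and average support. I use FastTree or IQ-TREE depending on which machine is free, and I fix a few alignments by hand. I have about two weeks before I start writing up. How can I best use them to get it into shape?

I'd aim for one command that rebuilds the tree from the raw inputs, using one tree builder. Choose IQ-TREE, because FastTree's supports tend to run much higher, even after rescaling, so the same cutoff can let nearly every gene through. At present, your gene selection can depend on which machine was free.

1. On day 1, archive a read-only copy of everything, including the spreadsheet and edited alignments. Put the scripts in Git, and record genome accessions and which program built each gene tree.

2. On day 2, create a conda environment with pinned versions and test it on both machines. Fix the IQ-TREE settings, for example -m MFP -fast -alrt 1000 -T 1 for gene trees and -m MFP -B 1000 --runs 5 for the concatenated tree, with a set seed, and make the run stop if the program is missing.

3. On days 3 and 4, replace the spreadsheet with a script that reports each gene's length, mean support and pass or fail, plus the program, model and fraction retained. Keep the thresholds in a config file, and check that it reproduces your selection from the old trees. For the new trees, divide mean SH-aLRT support by 100 and start with a cutoff of 0.7 to 0.75.

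4. On day 5, save the hand-edited alignments as explicit inputs alongside the originals, with a note explaining each change, so that reruns cannot overwrite them.

5. On days 6 and 7, join the scripts with a driver using set -euo pipefail, and check that every alignment yields a tree. Snakemake is better if you already know it, but six scripts don't justify learning it now. Add a five-gene example that runs in minutes, then start a full run.

6. On day 8, compare the result with your finished tree. Many genes picked with FastTree may drop out, but well-supported clades should hold. Investigate any that move before you write about them.

7. On days 9 and 10, write a one-page README and have a labmate run the example from a fresh clone without your help. Fix whatever trips them up, then tag the release and deposit it on Zenodo.

If time runs short, prioritise the archive, a single tree builder, the selection script and README, which will also give you most of your methods section.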